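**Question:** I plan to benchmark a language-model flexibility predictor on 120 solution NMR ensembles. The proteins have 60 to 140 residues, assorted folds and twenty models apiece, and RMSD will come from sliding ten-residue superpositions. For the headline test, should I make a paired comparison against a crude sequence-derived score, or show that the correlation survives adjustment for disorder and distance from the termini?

**Best answer:** Think about the least informed method that could pass each test. Where a measurement differs between a few recognisable types, a method that only names the type will track it. Adjusting for something else leaves that advantage standing.

In NMR ensembles, loops vary more than helices and strands even inside the ordered region. Your adjustment would let a pure loop detector through, and you would publish it as predicting graded flexibility.

Take the paired comparison, with predicted secondary structure as the crude score. Run PSIPRED and set helix to 1, strand to 2 and coil to 3. Your model needs to beat this, and established disorder and B-factor predictors don't reliably do so. Don't use observed structure, which gives the baseline information your model lacks.

For each protein, compute Spearman as the Pearson correlation of ranks, averaging the many ties. Report both medians, the median paired difference and a Wilcoxon signed-rank test. Then run CABSflex on one model per protein and score it likewise. Expect only about 0.7 even with the structure known, and present your result between that reference and the baseline.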